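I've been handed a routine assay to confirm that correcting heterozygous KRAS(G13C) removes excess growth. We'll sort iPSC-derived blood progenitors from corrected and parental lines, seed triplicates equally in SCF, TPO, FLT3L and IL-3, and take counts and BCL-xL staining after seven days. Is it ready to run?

I'd be judging two different things in one environment, which shortchanges whichever is further from its preferred conditions. I remember that ATPase variants can look dead or functional depending on whether ADP was present during purification, possibly because it stabilises fragile ones.

Here the deciding ingredient could be IL-3. Corrected cells might outgrow their parent, and I'd fail a good repair. These mutants can cycle and survive better in SCF plus FLT3L, but fall below wild-type yield with IL-3. Labs differ on this, so I need to check our lines.

It isn't ready. I'll add SCF plus FLT3L with and without IL-3, and compare bead counts, EdU uptake and Annexin V/7-AAD, keeping dying cells in the analysis. I won't score survival by BCL-xL, which describes only the cells left alive.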